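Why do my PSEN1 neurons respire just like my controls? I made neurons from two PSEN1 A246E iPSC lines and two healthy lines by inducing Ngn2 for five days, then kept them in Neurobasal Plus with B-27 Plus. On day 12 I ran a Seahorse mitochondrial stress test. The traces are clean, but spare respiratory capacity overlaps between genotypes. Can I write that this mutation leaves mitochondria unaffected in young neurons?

Not yet, because your supplement's antioxidants may hide a loss of spare capacity by buffering the mutants' stress. Repeat with every line, controls included, in 2% B-27 minus antioxidants from day 5, and make that your primary condition. Compare maximal divided by basal respiration on days 12 and 20. With Ngn2 alone, the deficit may take until day 20, whereas co-inducing miR-9/9* and miR-124 can reveal it by day 12. Labs report mixed results, so check against parallel wells in complete B-27. Describe any deficit as vulnerability under reduced antioxidant support.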